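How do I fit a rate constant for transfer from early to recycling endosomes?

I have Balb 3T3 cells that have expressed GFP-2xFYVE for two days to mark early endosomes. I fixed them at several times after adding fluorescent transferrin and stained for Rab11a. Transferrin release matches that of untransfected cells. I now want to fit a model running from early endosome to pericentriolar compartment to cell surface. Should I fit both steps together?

Best answer: Expressed 2xFYVE sequesters the PI3P that early endosomes need to supply the pericentriolar compartment. It can therefore act like a Vps34 inhibitor and remove the middle compartment of your model. Transferrin still exits at the usual rate, apparently straight from early endosomes, so your release curves cannot validate the route. Check it before fitting anything.

1. Prepare GFP-only cells and cells expressing the non-binding double C215S probe, and include untransfected neighbours. All should keep a central Rab11a cluster.
2. Load transferrin for 45 minutes, then stain Rab11a and γ-tubulin. Take confocal stacks, because the cluster lies under the nucleus in about a fifth of normal cells.
3. Draw a 90-degree juxtanuclear sector facing the centrosome and extending half a nuclear diameter, a subnuclear zone, and the remaining periphery. Divide each zone's background-corrected Rab11a by the cell total. Normally, about half is juxtanuclear.
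4. Calculate three-dimensional Manders overlap of transferrin with Rab11a and with Rab5, stained in parallel. Affected cells hold transferrin in enlarged Rab5 endosomes, largely apart from scattered Rab11a.
5. Plot these values against GFP intensity to see whether any level matches the controls. Simply choosing dim cells is unsafe, because they can lose central transferrin too.
6. Confirm PI3P dependence by giving untransfected cells 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should disperse, returning about 30 minutes after washout. SAR405 also works, but wortmannin and LY294002 may not.

Your cell type and expression time are those in which this effect is known, although its description is mainly qualitative. Unless some expression level matches the controls, repeat the time course without the probe, identify early endosomes by EEA1 staining after fixation, and fit those data.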